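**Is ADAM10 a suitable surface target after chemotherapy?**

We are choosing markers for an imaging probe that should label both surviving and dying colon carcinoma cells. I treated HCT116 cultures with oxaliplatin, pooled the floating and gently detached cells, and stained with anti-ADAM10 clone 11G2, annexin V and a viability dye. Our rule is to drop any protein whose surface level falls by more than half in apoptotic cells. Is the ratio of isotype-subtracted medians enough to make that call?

**Best answer**

No, because you could discard a protein that is still there. On apoptotic T cells, 11G2 staining can all but vanish even as ADAM10-dependent shedding increases. Exposed phosphatidylserine probably tilts the disintegrin domain, where it binds, toward the membrane. Isotype subtraction cannot fix this. The mechanism is inferred and may not carry over to carcinoma cells, so check yours as follows.

1. Start with the measurement that matters most. Sort intact annexin V-positive and annexin V-negative cells, and confirm caspase status in a sample of each. Label equal numbers on ice with membrane-impermeant biotin, quench, lyse and pull down with streptavidin. Blot for mature ADAM10 under denaturing conditions. A no-biotin sample reveals nonspecific capture, and a cytosolic protein reveals leaky cells.
2. Choose an antibody to a different extracellular epitope. Since it might also be obscured, verify it against the pulldown and ADAM10 knockout cells.
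3. Stain chilled, unfixed cells with each antibody in parallel, adding fixable viability dye and annexin V in buffer containing calcium. Leave annexin V out of one tube to detect interference. Afterward, fix, permeabilize and stain for active caspase-3.
4. Exclude dye-positive cells and compute R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent. An 11G2 value well below the independent one points to masking. Comparable drops point to real depletion.
5. To investigate a loss, keep 10 µM GM6001 present from 40 minutes before oxaliplatin onward. Rescued staining suggests shedding. Follow tagged or prelabeled ADAM10 by microscopy to test internalization. GI254023X-sensitive substrate release can show activity, but it cannot give abundance.

Apply your cutoff of 0.5 to the independent R. If ADAM10 passes, test the actual probe on apoptotic cells, since its own binding site must be reachable. With only 11G2 data, record "11G2 epitope accessibility" and leave the abundance decision open.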